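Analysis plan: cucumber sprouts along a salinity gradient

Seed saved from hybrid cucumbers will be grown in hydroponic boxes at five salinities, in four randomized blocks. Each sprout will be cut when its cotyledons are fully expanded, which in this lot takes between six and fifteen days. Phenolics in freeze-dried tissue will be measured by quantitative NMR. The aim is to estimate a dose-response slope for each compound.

Daily cuts will go into predefined early and late windows, weighed and extracted separately for each box. Sprouts reaching one stage a week apart can differ in phenolics more than salt treatments do, and can respond differently. A pooled slope would blend those responses with any salt-induced delay.

For each compound, we will fit salinity, cohort and their interaction, with block and box as random effects. We will report each cohort's slope and its share of dry mass at each dose. Because the supporting evidence is limited to melon, the cohort terms will test whether cucumber behaves similarly.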